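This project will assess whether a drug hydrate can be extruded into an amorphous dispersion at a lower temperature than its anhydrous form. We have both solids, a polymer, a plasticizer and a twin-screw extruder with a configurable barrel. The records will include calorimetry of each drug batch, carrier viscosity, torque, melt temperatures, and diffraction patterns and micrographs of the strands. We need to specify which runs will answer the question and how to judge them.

Crystals in a strand may have survived extrusion or formed during it. Some hydrates become disordered as water leaves, then recrystallize on further heating. In a preblend this can happen before the polymer flows, so preblended runs cannot rule out an advantage for the hydrate.

We will first examine each batch for dehydration followed by a recrystallization exotherm. Direct conversion to a crystalline anhydrate predicts no benefit.

Runs will enter the primary analysis only if they meet three conditions:

1. Polymer and plasticizer are melted upstream, then cooled to a measured temperature within the dehydration range and below recrystallization, which is maintained through the die.
2. The drug enters that melt from its own feeder, with the hydrate kept fully hydrated beforehand.
3. A 90° kneading block immediately follows the drug port.

Both forms will share identical settings and dry loading, with hydrate rate calculated as dry throughput × drug fraction / (1 − water fraction).

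The primary outcome will be crystals visible by polarized light microscopy, since diffraction misses traces. Support for this process is narrow, so conclusions will cover only our formulation. Residual water, dissolution and storage stability will need separate measurements.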